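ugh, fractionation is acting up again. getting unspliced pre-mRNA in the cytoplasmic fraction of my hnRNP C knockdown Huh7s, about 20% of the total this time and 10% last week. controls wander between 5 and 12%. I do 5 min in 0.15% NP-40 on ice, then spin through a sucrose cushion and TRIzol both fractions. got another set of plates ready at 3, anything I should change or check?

My bet is variable nuclear leakage, since last week's knockdown sits within your control range. For today, lyse a spare plate of each condition more gently, say 0.075% NP-40 for 3 minutes. Stagger samples to keep the timing exact, mix with a wide-bore tip, spin at about 1,000 g, and take only the top three quarters of the supernatant, correcting for volume.

Check a drop with trypan blue for intact, free nuclei, then measure MALAT1 or NEAT1 for leakage and spliced GAPDH for cytoplasmic release. DNase-treat and include no-RT controls, because intronic primers also amplify genomic DNA.

If pre-mRNA tracks the nuclear markers, it's the prep or more fragile knockdown nuclei. If it rises while they stay low, export may be real, and I'd confirm with intron smFISH.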